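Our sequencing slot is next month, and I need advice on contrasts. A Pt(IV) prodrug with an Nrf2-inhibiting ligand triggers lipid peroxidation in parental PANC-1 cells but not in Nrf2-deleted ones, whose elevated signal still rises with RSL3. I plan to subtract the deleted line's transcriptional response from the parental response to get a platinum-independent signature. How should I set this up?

That subtraction assumes equal active platinum, yet Nrf2 deletion may slow prodrug reduction, leaving platinum-driven genes in your signature. Neither the elevated signal nor RSL3 excludes this.

Before sequencing, measure uptake as total cellular platinum and release as DNA-bound platinum divided by that total, in both lines at several times. Compare responses only if these agree, and include free cisplatin, which needs no reduction, to identify platinum-responsive genes. Glutathione is no proxy, because protein cysteines can activate Pt(IV). Other groups' findings vary, so let your own measurements decide.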